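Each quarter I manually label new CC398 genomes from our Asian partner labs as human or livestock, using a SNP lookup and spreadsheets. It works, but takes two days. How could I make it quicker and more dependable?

I'd turn your lookup into one script or a small Snakemake workflow that takes a folder of genomes, adds a tree and returns a table of calls, leaving you to review only the exceptions. Expect a few days to set it up and an hour or two of your time each quarter.

Start with quality checks and MLST, flagging depth below 30x, contamination, or assemblies outside about 2.6 to 3.1 Mb. Then run Snippy against the exact reference your lookup uses, and read the base at each diagnostic position, requiring at least 10 reads and 90% agreement. Take these from the alignment, because a site absent from the variant list could be either reference or uncovered. If partners send only assemblies, Snippy's contig mode works, though you lose the depth and mixture checks.

Send missing or conflicting calls for review, and treat even a clean human call as provisional. The canonical SNPs recognise the European and North American livestock clade, but China has a separate animal-adapted clade that types as human. Its reach elsewhere in Asia is uncertain. Add scn, chp, sak, tet(M) and tet(L) using ABRicate with VFDB and ResFinder. Missing scn with tet(L) suggests that clade, but these mobile genes are only supporting evidence.

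The main reliability gain is taking the final label from a core genome tree with a fixed panel of international references and regional animal and human genomes, including methicillin-susceptible Chinese pig isolates. Gubbins and IQ-TREE will do this. Label by supported clade as classic livestock, regional livestock or human, leaving other placements unresolved. Keep clade and sampled host in separate columns, since isolates do cross between hosts.

Before switching, rerun two or three past quarters and investigate every disagreement, as some may be old spreadsheet slips and others regional livestock isolates labelled human. Pin the software and database versions, include a known genome from each clade in every run, and give partners a fixed metadata template, which saves a lot of time matching sample names. If you'd rather not code, the same steps can be saved as a Galaxy workflow.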